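How can a test miss something that is in the tube?

DNA extracts from sheep nasal swabs can inhibit the PCR used to find a respiratory mycoplasma, possibly because they hold so much background DNA. A carrier may test negative undiluted and positive after tenfold dilution.

Seawater chemists measure positively charged surfactants with a dye. Pooling their extracts mixes in negatively charged surfactants, which probably pair with the targets and keep the dye off them, so the reading falls or vanishes. In both fields, the sample brings along something that hides the answer.

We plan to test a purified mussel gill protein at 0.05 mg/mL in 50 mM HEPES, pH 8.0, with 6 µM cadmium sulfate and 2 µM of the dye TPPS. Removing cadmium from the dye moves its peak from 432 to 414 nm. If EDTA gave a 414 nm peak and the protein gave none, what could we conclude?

The control shows that detection works in clean liquid, but anything unique to the sample could suppress it there.

| Test | Signal | Suppressor |
|---|---|---|
| Swab | Amplification | Possibly background DNA |
| Seawater | Dye colour | Oppositely charged surfactants |
| Mussel | Free TPPS | The protein itself |

Calling this protein a nonbinder could therefore discard a real one. Unlike the other suppressors, it is also the thing being tested, so it cannot be separated away.

Proteins can bind metal-free TPPS and shift its absorbance toward that of the cadmium complex, concealing its release. Report the result as inconclusive and repeat with 0.1% SDS, which suppresses this binding. Add the detergent once the 432 nm band has formed, then look for a gain at 414 nm and a loss at 432 nm against a protein-free blank. If neither appears, add EDTA to that same cuvette to check that released dye is visible with protein present.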